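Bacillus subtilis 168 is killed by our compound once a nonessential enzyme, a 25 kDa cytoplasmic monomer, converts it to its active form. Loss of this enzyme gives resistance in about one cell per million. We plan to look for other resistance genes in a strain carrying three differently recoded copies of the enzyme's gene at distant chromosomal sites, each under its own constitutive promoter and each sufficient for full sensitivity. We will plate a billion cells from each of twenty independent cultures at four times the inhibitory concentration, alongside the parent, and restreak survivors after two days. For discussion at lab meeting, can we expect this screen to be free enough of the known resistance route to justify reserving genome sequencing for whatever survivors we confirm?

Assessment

One working copy is enough to kill the cell, so resistance by the known route requires losing all three. If each fails in about one cell per million, independent triple loss occurs at around one in a billion billion. Twenty cultures of a billion cells give us twenty billion chances, or about two hundred-millionths of an expected colony. The parent, by comparison, should give about a thousand colonies per billion cells. Even a generous allowance for early mutations leaves an enormous margin, and because one or two losses bring no protection, the drug cannot enrich intermediates step by step.

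The calculation would fail if one event could disable several copies. A deletion spanning distant sites would remove essential genes. Gene conversion could spread a broken allele, but recoding interrupts the long stretches of identity that recombination needs. Even allowing each of two conversions a frequency of one in ten thousand, we would expect only about a thousandth of a colony across the screen. A mutant protein is also unlikely to poison the good copies, since a monomer has no partner subunits to spoil.

Something shared could still fail, such as expression or the supply of a cofactor. Separate constitutive promoters make a single silencing mutation unlikely, short of damaging general transcription. Losing a cofactor pathway, if the enzyme needs one, would identify another gene required for the compound to work, which is a legitimate result of this screen.

That leaves survivors with no resistance mutation. A dense inoculum may shelter some cells, and Bacillus spores or persisters can outlast exposure. Their growing descendants remain sensitive, though, so they should drop out when we restreak on the compound, before any sequencing money is spent.

We can tell lab meeting with high confidence that loss of the known enzyme should contribute essentially none of the confirmed survivors. The screen should go ahead as designed, with genome sequencing reserved for those that regrow.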